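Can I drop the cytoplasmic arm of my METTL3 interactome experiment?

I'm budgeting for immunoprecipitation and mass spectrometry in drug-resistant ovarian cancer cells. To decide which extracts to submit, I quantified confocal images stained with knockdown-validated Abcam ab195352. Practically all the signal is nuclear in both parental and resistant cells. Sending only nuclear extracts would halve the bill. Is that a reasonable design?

Those images record only protein that the antibody binds in fixed cells, and ab195352 largely overlooks cytoplasmic METTL3 there. Knockdown cannot reveal that gap, so you could be discarding real interactors.

Before deciding, restain with Proteintech 15073-1-AP, titrated against depleted cells in both compartments. Blot nuclear and cytoplasmic fractions with purity markers, for which your Abcam antibody works well. Compare with tagged METTL3 staining if you can, since just one laboratory supplies the evidence. Keep the cytoplasmic arm if clean cytoplasmic fractions contain METTL3.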